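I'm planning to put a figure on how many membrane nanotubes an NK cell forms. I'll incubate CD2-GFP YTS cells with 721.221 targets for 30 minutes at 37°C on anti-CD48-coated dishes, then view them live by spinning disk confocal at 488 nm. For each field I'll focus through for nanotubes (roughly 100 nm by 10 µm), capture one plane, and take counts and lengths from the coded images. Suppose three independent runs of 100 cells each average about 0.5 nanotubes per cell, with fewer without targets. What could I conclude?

Your optical section is roughly 1 µm thick, while the cells stand 10 µm or more tall, and nanotubes hang between them at various heights and angles. Focusing through helps you find tubes, but you score only the saved plane, so those at other heights drop out and tilted ones look short. Coding and repeats won't recover them. The comparison without targets suffers less, provided tube geometry is similar, but an absolute count needs fast z-stacks at about 0.3 to 0.5 µm spacing. You could conclude that targets probably promote nanotubes, and that 0.5 per cell is a lower bound on the number present at 30 minutes.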